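A cup of recovery gel looks like a meal, dear student. Yet mouse pups separated from their mothers and weaned early onto it grow poorly and have raised stress hormone, while those on moistened chow stay near normal. The gel's meagre protein and missing vitamins are possibly responsible. Whenever we provide food without checking its sufficiency, our treatment may take the blame. Now to your plan.

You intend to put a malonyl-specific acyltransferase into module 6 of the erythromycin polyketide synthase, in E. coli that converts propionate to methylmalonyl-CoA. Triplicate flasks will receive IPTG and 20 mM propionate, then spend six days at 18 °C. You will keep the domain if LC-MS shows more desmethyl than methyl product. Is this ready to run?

You too are providing one food and assuming that it covers every need. Propionate is your gel and the swap your treatment. Your new domain wants malonyl-CoA, which the host keeps scarce and spends on fatty acids. Surrounded by methylmalonyl-CoA, a sound domain can make mostly methyl product, and you would discard it.

Unlike the pups, your cells need more than a new menu, since malonate alone does little. Add the importer MatC and the ligase MatB, then feed 20 mM neutralized sodium malonate alongside the propionate. This can shift the ratio over a hundredfold. Run both hosts with and without malonate, check that desmethyl titre itself rises, and judge the domain from the supplemented flasks.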